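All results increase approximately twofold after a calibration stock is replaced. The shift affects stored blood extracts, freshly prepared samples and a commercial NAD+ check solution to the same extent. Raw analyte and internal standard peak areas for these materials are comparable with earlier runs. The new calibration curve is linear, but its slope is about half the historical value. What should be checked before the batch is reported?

Check the new stock first, because it probably contains half its assigned NAD+ concentration. That would halve the slope and double every result while leaving sample areas unchanged.

Measure a dilution at 260 nm, using 18,000 per molar per centimetre, so 50 µM should read about 0.90 in a 1 cm cell. Review the weighing, purity, dilutions and concentrations entered in the software. Degraded NAD+ can still absorb, so also compare the stock by LC-MS with an independent fresh preparation. Confirm that the calibrators didn't receive double internal standard.

Hold the batch until the commercial solution meets its assigned value, which also establishes whether the old or new calibration was right. Then rerun with verified calibrators and document the cause, rather than dividing the results by two.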